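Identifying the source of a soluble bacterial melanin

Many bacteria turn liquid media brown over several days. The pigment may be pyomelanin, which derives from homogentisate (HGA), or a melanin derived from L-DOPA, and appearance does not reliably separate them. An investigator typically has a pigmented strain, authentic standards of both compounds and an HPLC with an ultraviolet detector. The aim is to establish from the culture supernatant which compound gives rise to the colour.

Collect the supernatant as soon as browning becomes visible. Although a darker culture seems a richer source, colour lags behind the precursor, probably because HGA oxidizes rapidly and the products go on polymerizing. HGA may be scarce half a day before onset and scarce again half a day afterwards, with most of the darkening still to come. A late sample may contain only L-DOPA, which also occurs in unpigmented cultures and is insufficient evidence of DOPA-melanin.

1. Establish when colour first appears in your medium and at your temperature, either visually or from the absorbance of filtered supernatant at 400 nm.
2. Sample at that point, and bracket it at intervals no longer than 12 h. When only one sample is possible, take it at first colour.
3. Centrifuge for 10 min at 16,000 × g. Mix each mL of supernatant with 100 µL of glacial acetic acid, centrifuge once more and keep at −20°C.
4. Make a threefold dilution in 10 mM acetic acid and pass it through a 0.45 µm filter.
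5. Separate 20 µL on a 4.6 × 250 mm, 5 µm C18 column, using 10 mM acetic acid and methanol (90:10) at 1 mL/min.
6. Detect HGA at 290 nm and L-DOPA at 260–280 nm. Expect HGA near 8.7 min, but assign peaks from your own standards.
7. Confirm identity by spiking or by negative-ion electrospray mass spectrometry, in which HGA gives m/z 167 and L-DOPA gives m/z 196.

A negative result from an already brown culture calls for earlier sampling. A positive result is tied most firmly to the pigment when deleting hppD abolishes both HGA and colour and complementation restores them.

This timing is based chiefly on one Aeromonas strain with defective HGA breakdown, and the exact peak is unresolved. Other organisms and media need their own time course.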